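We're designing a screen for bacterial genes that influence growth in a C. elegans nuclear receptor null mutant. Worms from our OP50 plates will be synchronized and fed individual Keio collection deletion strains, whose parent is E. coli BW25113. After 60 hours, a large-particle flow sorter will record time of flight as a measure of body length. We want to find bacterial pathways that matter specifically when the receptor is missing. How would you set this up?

A worm's length at a fixed time reflects its whole genotype on that particular food, including mutations you don't know about. RB2355 is listed as a *lev-1* deletion, yet its severe delay on HT115, which needs no RNAi, comes from a *chca-1* copper importer mutation that hardly shows on OP50. The *chca-1* delay appears on BW25113 too, and a sorter would simply report short worms.

Before opening the library, grow your stock and wild type on OP50 and on parental BW25113 in the screen's format. Record length and time from egg to mid-L4. Start with bleached eggs and pure cultures, because on HT115 a mere 1% OP50 reduces the *chca-1* delay.

If BW25113 causes no extra lag in your mutant, start screening. If it does, test an independent receptor null and genotyped outcrossed lines on it. A normal independent null, or a slow line without your allele, points to the background. A delay shared by both alleles and rescued by a wild-type copy belongs to the receptor.

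When the background is responsible, screen with the independent null or an outcrossed mutant that grows normally on BW25113.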